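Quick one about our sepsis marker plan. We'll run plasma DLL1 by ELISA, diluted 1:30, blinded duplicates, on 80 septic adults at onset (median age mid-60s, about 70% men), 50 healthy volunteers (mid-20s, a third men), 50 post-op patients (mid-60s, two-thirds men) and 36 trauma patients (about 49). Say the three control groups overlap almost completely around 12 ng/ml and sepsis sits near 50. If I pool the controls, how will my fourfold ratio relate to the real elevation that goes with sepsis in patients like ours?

Let's start with who goes into the denominator. Of our 136 controls, 50 are roughly forty years younger than the septic patients and mostly women, so pooling could pass off an age or sex difference as a sepsis effect. For that to matter, those volunteers would need to sit well below the older controls. But our post-op patients match the sepsis group closely in age and sex, and they also sit near 12 ng/ml. Using them alone gives essentially the same ratio. Their overlap with the volunteers and trauma patients also argues against injury itself raising DLL1 much.

Could the overlap just be an assay floor? At 1:30, we are measuring about 0.4 ng/ml in control wells and 1.7 ng/ml in sepsis wells. A floor would require 0.4 ng/ml to be barely distinguishable from blank, which is unlikely for a typical sandwich ELISA and would be evident from our standard curve.

So we can pool. Our ratio of 50 to 12, about 4.2, should be a fair estimate of the elevation that accompanies sepsis in patients like ours, with no appreciable inflation from the demographic mismatch. Reporting the post-op comparison alongside it will make that clear.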